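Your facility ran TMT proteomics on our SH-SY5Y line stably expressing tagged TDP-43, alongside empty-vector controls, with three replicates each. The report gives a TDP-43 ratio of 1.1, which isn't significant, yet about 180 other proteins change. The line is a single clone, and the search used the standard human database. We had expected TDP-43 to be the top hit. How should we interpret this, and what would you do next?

The likeliest explanation is autoregulation. TDP-43 binds its own transcript's 3′ UTR and reduces its expression, so tagged protein can replace endogenous protein with little change in the total. Our standard search pools their shared peptides and misses the tag. TMT also compresses ratios, so 1.1 may understate a modest increase. Less likely, the clone has silenced the transgene, or excess protein was lost in an insoluble pellet.

I'd first blot with anti-tag and anti-TDP-43, including the pellet dissolved in urea or SDS. A tagged band with a weakened endogenous band supports replacement, which qPCR specific to the endogenous 3′ UTR can corroborate. If there is no tagged band in either fraction, check an earlier passage. Please also send us the construct sequence so we can search the existing data for tag and junction peptides.

Treat the 180 changes as provisional, because replicates of one clone cannot separate TDP-43 effects from clonal differences, which can be substantial in SH-SY5Y. Check that they survive multiple-testing correction, then test the strongest in two or three independent clones or a pool. Reduced STMN2 or cryptic exon inclusion would suggest that the tagged protein isn't fully functional.

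If you need true overexpression, use a doxycycline-inducible pool and compare induced with uninduced cells at 48 to 72 hours.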